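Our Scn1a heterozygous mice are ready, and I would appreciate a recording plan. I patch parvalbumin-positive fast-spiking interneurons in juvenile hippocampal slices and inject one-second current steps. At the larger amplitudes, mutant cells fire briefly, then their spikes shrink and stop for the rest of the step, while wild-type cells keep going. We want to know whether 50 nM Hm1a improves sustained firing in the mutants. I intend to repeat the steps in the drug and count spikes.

Most people would first repeat the same steps and compare spike counts, and here that is the right experiment.

Long steps can miss a sodium channel activator in cells that already sustain their firing. Their rates may stay flat even as synaptic input becomes more effective, so one tests them with a fixed synaptic stimulus that initially evokes spikes half the time. Your mutant cells stop firing partway through the step. The protocol already exposes the failure you want to correct, and any recovery will appear directly as additional spikes.

1. Obtain a stable current-clamp recording, balance the bridge, and keep the starting voltage and temperature consistent. Both influence sodium channel availability.
2. Run your one-second steps from below rheobase through the amplitudes where firing collapses. Allow recovery between sweeps, and repeat the series to confirm that the collapse is reproducible.
3. Apply 50 nM Hm1a, let the bath equilibrate, and deliver the identical series.
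4. Plot spike count against current for each condition. Choose your main comparison in advance, such as the count over the range that caused collapse at baseline.
5. Measure the time of the last spike and the amplitude of late spikes. Use one detection criterion throughout, since shrinking spikes are easy to count inconsistently.
6. Interleave vehicle recordings of equal duration, and monitor access and input resistance. This separates a drug effect from drift.
7. Compare the within-cell changes between drug and vehicle, accounting for cells that came from the same mouse. Use wild-type littermates to judge how complete any recovery is.

If firing lasts longer and counts rise beyond the vehicle change, report that Hm1a improves sustained firing in these cells. That result would not tell you how much NaV1.1 they contain, but it would answer your question without a stimulating electrode.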